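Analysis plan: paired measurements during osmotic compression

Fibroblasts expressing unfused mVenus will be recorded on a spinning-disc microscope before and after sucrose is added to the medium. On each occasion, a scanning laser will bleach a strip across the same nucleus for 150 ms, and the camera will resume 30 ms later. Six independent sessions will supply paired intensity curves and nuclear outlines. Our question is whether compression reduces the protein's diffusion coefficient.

Pairing controls for differences between cells, but it cannot cancel a slow pool that appears after treatment. In a strip, as in a spot, slow molecules bleach more deeply, so a few percent could lower a one-component estimate without any change in fast diffusion. Evidence for such pools varies between laboratories, so we will test both states.

1. Using each state's own outline as an impermeable boundary, we will simulate ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ from uniform fast and slow fractions, 1 − f and f.
2. The bleaching term k will follow the 150 ms scan and be scaled to match the profile after the 30 ms delay. Total strip intensity will be normalised like the recordings.
3. Full-length least-squares fits will first use f = 0. We will then estimate f and both coefficients from multiple starts near 0.05, 50 µm²/s and 1 µm²/s.
4. A state will be assigned two pools only if that removes a residual pattern repeated across sessions, with particular attention to early frames.
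5. Paired changes in fast D and f will be separate endpoints, with intervals from resampling sessions.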